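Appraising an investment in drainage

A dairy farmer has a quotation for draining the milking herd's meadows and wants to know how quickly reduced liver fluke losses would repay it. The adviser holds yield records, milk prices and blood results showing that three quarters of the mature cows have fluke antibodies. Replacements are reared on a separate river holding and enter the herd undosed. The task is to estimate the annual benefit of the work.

Drainage prevents only infections acquired on the drained land. Crediting it with every seropositive cow could therefore promise a return where none exists. A few flukes surviving from the rearing period can apparently keep much of an untreated herd positive for years.

Establish the source before calculating payback. Review grazing histories, then compare numerical antibody levels before turnout in second-season heifers, first-lactation cows and the oldest cows, adding faecal tests for the adults. Modest levels that fall with age, with scarce eggs, favour carryover. Sustained high levels, strong coproantigen results and several shedders favour adult reinfection.

Because these patterns rest on limited field observation, confirm them in seronegative animals grazing only the meadows. Retest their blood at housing and their faeces in late winter.

If they seroconvert, divide the drainage cost by the annual losses avoidable through preventing adult infection. If they remain negative and the age pattern agrees, budget little fluke benefit and price heifer control instead. Revisit the appraisal after an exceptionally wet season.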